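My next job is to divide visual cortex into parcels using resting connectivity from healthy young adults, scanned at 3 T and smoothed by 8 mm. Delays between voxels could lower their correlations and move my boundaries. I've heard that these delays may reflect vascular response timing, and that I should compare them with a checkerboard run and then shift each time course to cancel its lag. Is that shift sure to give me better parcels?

No. The shift is untested, and it could introduce arrival delays that the neural signals never had.

The reason for trying it is firmer. Vascular response timing varies by region, and in healthy adults, stimulating the entire visual cortex together gives a lag pattern like the resting one. I can't rely on global signal regression to clear those lags.

Results aren't uniform across labs, so I need the comparison in our own participants. I'll map resting lags by cross-correlating each voxel with the gray matter mean over ±5.8 s. Then I'll run a wide-field checkerboard reversing at 6 Hz, for ten cycles of 6 s on and 24 s off, and map lags against the activated region's mean. Inside that region I'll center both maps and compare their patterns and sizes. I expect a correlation around 0.6, with poorer agreement at the edges.

I'll try offsetting each voxel's global lag only where both pattern and size match. The unshifted parcels will be my main result, and I'll mark any boundary that moves after shifting as sensitive to timing.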